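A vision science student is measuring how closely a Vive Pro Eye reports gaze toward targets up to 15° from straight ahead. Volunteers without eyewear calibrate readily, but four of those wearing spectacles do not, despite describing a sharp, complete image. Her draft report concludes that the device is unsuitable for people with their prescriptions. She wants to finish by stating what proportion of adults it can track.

**Why is her conclusion premature?**

She has not ruled out fitting problems. Spectacles often catch the light-blocking flaps along the headset's bottom edge and lay them over the illuminators that the tracker needs. The image can remain complete when this happens. Condensation is another reversible cause.

**What should she do before counting anyone as untrackable?**

She should prewarm the device so that all lenses remain free of mist, then ease it over the spectacles with the flaps folded downward, verifying that they have not sprung back. Any failed calibration calls for removal, another look at flaps and mist, and a fresh attempt. Only then should she try the volunteer's own contacts. Support for these measures is observational, so she should record how many failures they resolve.

**If the four now calibrate, can she assume that their data match everyone else's?**

No, spectacles still tend to increase both error and scatter, with occasional misses of several degrees. She should report the mean and standard deviation of the gaze-to-target angle separately by eye, target position, and eyewear group.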